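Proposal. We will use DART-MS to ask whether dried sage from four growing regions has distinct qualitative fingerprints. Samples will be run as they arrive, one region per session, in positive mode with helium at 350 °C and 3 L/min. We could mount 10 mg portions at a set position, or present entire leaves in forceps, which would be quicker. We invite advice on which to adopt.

Review. Both options, as written, leave easily fractured material open to a hot jet that ends at the analyser. In that arrangement heat can alter the specimen, while detached pieces collect downstream and become a continuing source of signal.

Here, residue from the first leaves of a session could contribute ions to all the rest. Since each session covers one region, samples from that region would look more alike than they are, and a dirty inlet could be mistaken for a geographical signature.

I recommend the mounted portions, provided that they are enclosed. Inlet contamination is not confined to ground material, as entire dried leaves in forceps can scorch and shed too. The methods should specify a 7 cm disc of qualitative cellulose filter paper, folded in half twice, with the 10 mg inside its tip. Close the cone by pressure alone, and use a height stop to place the tip on the gas axis for 30 s. Paper retains the particles while transmitting desorbed compounds, and probably spreads the heat. Minor ions may weaken, so confirm in triplicate that those of interest remain detectable, and bracket each session with empty cones.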